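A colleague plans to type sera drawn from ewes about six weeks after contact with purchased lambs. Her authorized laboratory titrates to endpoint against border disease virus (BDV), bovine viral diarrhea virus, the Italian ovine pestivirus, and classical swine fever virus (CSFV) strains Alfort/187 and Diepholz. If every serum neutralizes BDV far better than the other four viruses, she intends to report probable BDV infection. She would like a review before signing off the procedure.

Diepholz, a genotype 2 CSFV strain, is already on her plates, as is the ovine virus. That makes her proposed reading sound.

A BDV lead deserves suspicion when genotype 1, such as Alfort/187, is the sole representative of CSFV. Ewes infected with the Italian ovine pestivirus generally neutralize genotype 1 less well than BDV, so BDV can come first simply because the viruses they neutralize best are absent. Testing genotype 2 and the ovine virus from the beginning exposes such an infection as CSFV-related, although it cannot reliably distinguish it from CSFV itself.

Here both viruses have their chance to come first. About six weeks after infection with the ovine pestivirus, ewes have higher titers against both than against BDV, with genotype 2 titers typically in the thousands. Her sampling falls at that interval, and the result she describes would be the reverse of that ranking.

She needs no further strains or repeat titrations. Approve the procedure as written and, if BDV leads as described, report probable BDV infection.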